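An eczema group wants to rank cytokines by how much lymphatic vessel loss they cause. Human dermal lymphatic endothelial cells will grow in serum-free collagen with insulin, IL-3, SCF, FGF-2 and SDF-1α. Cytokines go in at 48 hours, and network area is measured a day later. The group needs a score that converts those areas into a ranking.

A hurried ranking would score damage to vessels that mostly never formed. Final area reflects growth minus regression, so loss = 1 − (treated tube area / untreated tube area) requires real tubes in untreated gels. These factors alone give largely cords that seemingly disassemble unprovoked. Therefore, include forskolin, SB239063 and tubacin, each at 10 µM, plus 100 µM IBMX from the initial feeding onward. Verify lumens confocally, since only one laboratory's images support this. The drugs may also hide damage, so retest apparently harmless cytokines after withdrawing the drugs at 48 hours, alongside equally withdrawn, unstimulated gels.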